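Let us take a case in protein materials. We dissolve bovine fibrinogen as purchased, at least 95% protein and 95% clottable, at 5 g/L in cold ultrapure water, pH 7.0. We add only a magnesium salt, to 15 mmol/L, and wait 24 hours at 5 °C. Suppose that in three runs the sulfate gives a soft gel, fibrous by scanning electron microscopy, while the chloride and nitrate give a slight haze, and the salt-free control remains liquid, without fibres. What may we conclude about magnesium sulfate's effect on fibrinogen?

One alternative worth weighing is ordinary clotting, since purchased fibrinogen can carry factor XIII and traces of thrombin. However, every tube contains the same contaminants, and the chloride and nitrate supply the same magnesium without gelling. An enzyme would have to work effectively at trace levels, at 5 °C, and only with sulfate. Factor XIII also normally needs thrombin and calcium, neither of which you added. That explanation is unlikely.

Drying for microscopy can create fibres, but your gel formed in the liquid, so assembly preceded drying, even if the fibre dimensions changed afterwards. Ionic strength is also a weak explanation. It is nominally 60 mmol/L for the sulfate against 45 for the others, and ion pairing in magnesium sulfate narrows that modest gap.

You may conclude that, under these conditions, magnesium sulfate induces fibrinogen to assemble into a soft gel, fibrous by SEM, without added thrombin. The anion matters, since the same magnesium concentration as chloride or nitrate gives only slight aggregation. Whether magnesium itself is required is a separate question, which sodium sulfate would address.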